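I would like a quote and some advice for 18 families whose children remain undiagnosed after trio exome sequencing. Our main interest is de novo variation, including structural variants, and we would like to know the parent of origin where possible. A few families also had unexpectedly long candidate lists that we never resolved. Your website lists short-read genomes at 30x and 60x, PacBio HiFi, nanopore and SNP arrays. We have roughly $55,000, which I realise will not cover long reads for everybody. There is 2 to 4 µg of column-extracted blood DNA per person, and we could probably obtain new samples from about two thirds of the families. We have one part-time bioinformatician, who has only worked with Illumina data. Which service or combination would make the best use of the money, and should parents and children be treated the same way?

I would recommend 30x PCR-free short-read genomes for all 18 trios, followed by PacBio HiFi for selected children who remain undiagnosed. Short reads cover small de novo variants and most large copy number changes, and suit your bioinformatician's experience.

As a planning budget, pending a formal quote, allow about $30,000 for the 54 genomes, $18,000 for long reads on roughly eight to ten children, and $7,000 for extraction, confirmation and analysis support.

Parents and children should have the same short-read depth, because a variant missed in a parent looks de novo. For long reads, the child matters most. Short reads alone give parent of origin for only about a fifth to a third of de novo variants, whereas 25x to 30x HiFi in the child, combined with parental short reads, resolves most. Insertions and complex rearrangements can be hard to exclude in parental short reads, so confirm those by breakpoint PCR or long reads in the parents.

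Before sending anything, check the exomes with long candidate lists for relatedness, contamination and low parental coverage, using somalier and VerifyBamID. A sample swap or misattributed parentage would follow you into the genomes. If those checks pass and the candidates cluster in one chromosomal region, look for loss of heterozygosity there in each parent. Rarely, a blood cell clone has lost the copy the child inherited, making inherited variants look new, and you would want another tissue from that parent. Reanalyse all 18 with current gene lists too, as any family solved frees up money.

Your DNA should be ample for short reads, which typically need 0.5 to 1 µg. Column extracts are often too fragmented for good long reads, so have them sized first, looking for most DNA above 30 kb. Where you can resample, freeze 3 to 5 mL of EDTA blood for high molecular weight extraction.

Nanopore is a good alternative if you suspect very large repeat expansions or rearrangements. I would reserve 60x for suspected mosaicism and skip arrays, which add little to genomes.

For the quote, please send DNA concentrations, which families can be resampled, and whether you need clinically accredited reports or help with long-read analysis.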